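Dear colleague,

O4 staining is meant to tell us when rat fat stromal cells have been reprogrammed into oligodendrocytes, the brain's myelin makers. Unfortunately, the factor Sox10 by itself makes cells O4-positive while leaving them unconverted, so the treatment manufactures its own evidence of success.

The breathless reporter is likewise supposed to pick out airway cells from fly embryos. It also lights up several other tissues, and a cell sorter gathers them all into the "airway" sample. In both cases, more kinds of cell carry the badge than the experimenter intends.

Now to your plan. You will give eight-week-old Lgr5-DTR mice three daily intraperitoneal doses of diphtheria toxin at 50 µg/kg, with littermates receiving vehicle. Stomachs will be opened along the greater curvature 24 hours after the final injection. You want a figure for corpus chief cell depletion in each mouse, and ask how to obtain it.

Lgr5 would be the natural choice, but your treatment may also change who expresses it. As Sox10 induces O4, chief cell death apparently induces Lgr5 in remaining gland and isthmus cells. A homogenate then pools them as indiscriminately as the sorter. Your error, though, would make success look like failure.

Lgr5 qPCR can show no fall at all after near-complete ablation, and hybridization detects those same surviving cells. Experience differs among laboratories, so test this in your first cohort.

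Take your figure from gastric intrinsic factor (GIF) staining. Count positive cells per vertical gland, recording separately those that also bind GSII lectin, since they may be transitional or regenerating. Divide by the vehicle mean, subtract from one, and verify by histology that the chief cells are really absent.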